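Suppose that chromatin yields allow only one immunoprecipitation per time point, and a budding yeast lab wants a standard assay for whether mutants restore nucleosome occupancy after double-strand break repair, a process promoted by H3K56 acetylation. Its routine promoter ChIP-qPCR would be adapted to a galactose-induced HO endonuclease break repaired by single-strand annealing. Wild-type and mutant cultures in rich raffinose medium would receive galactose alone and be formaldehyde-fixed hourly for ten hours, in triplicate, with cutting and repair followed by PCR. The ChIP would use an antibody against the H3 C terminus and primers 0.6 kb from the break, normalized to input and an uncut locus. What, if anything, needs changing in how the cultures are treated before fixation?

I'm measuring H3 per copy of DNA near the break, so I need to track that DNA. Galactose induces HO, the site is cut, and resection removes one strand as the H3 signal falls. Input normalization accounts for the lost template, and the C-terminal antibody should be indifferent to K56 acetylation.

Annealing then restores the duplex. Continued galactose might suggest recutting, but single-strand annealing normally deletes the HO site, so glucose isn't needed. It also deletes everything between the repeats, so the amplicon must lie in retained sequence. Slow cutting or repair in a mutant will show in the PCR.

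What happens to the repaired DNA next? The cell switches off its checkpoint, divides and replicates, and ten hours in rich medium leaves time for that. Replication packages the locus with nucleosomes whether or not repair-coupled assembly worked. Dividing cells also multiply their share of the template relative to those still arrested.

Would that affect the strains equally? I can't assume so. What I need to know, then, is whether the design lets me see reassembly before renewed growth becomes important. The order of events helps. The break itself holds cells in G2/M, and the next S phase comes only after repair, checkpoint recovery, mitosis and G1. With hourly samples and a repair PCR for each, I can compare strains over the hours when the product is accumulating. Cells won't be perfectly synchronous, but a strain that makes the product while its H3 signal lags behind wild type should still stand out across three replicates. Differences in growth mostly affect the tail of the curve, and my conclusion doesn't have to rest there.

The involvement of K56 acetylation doesn't call for any treatment either. It helps the histones get onto the DNA, but the epitope I precipitate remains whatever happens to that lysine afterwards. My one immunoprecipitation therefore reports occupancy directly, and protecting the mark from deacetylases would add nothing to it.

I would leave the cultures exactly as proposed, with galactose alone and hourly formaldehyde fixation for ten hours. When ordering the primers, I would simply choose the side of the break where the 0.6 kb amplicon survives annealing.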